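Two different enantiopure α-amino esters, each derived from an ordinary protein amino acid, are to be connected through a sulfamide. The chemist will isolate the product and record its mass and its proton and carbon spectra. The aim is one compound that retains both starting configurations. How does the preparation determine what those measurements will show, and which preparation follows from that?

Most people would first heat a sulfamoyl oxazolidinone with excess base, reasoning that substitution at sulfur leaves the stereocentres untouched. However, base may reversibly remove either α-hydrogen.

Suppose the centres end up inverted independently with probabilities p and q. Inverting only the first has probability p(1−q), and only the second, q(1−p). Their sum is the unwanted diastereomer fraction, about a tenth when both are 0.05 and half when both are 0.5. Double inversion gives the enantiomer, which requires chiral HPLC. Diastereomers share a mass but differ slightly in chemical shifts, so anticipate paired signals, possibly of similar height.

Shrinking p and q therefore means separating heat from base. Do the hot step base-free, treating one ester hydrochloride in acetonitrile with 3.3 equivalents of sulfuryl chloride at 60 °C for a day, with gases trapped. Isolate the crude sulfamoyl chloride, chill it in dichloromethane with 1.1 equivalents of the other salt, and add 1.3–2.1 equivalents of triethylamine last. Stop after 30 minutes at room temperature.

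This mechanism remains a hypothesis, so verify the crude ratio from resolved proton signals. Test sulfur-containing or electron-rich aromatic substrates on a small scale first.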